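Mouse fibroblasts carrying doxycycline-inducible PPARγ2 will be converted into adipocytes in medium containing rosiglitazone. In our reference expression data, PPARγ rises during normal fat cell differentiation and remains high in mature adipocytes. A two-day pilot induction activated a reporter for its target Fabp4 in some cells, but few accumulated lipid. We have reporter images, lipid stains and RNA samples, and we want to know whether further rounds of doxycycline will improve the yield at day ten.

Additional induction can erase a response when the factor normally acts briefly and then shuts down, as with repeated Etv2 pulses in zebrafish muscle. PPARγ, however, remains high in mature adipocytes, where it helps maintain their identity. Prolonged expression matches its normal behavior, so that concern does not apply, and we will run an ordinary duration-response analysis.

1. We will assign wells at random to one, two or four consecutive two-day rounds of doxycycline, or to induction throughout all ten days. All wells will start together at the same density and receive the same medium changes and rosiglitazone concentration.

2. Uninduced cells will establish background differentiation. Parental cells given doxycycline will show any effect of the drug itself. Each independently prepared culture batch will contain every condition.

3. The primary outcome will be the fraction of cells containing lipid droplets on day ten, calculated as lipid-positive cells divided by all nucleated cells. We will set the staining threshold from the controls before revealing the group labels.

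4. Secondary outcomes will be Fabp4 reporter intensity and expression of Adipoq and Plin1, which will help confirm that lipid storage reflects adipocyte differentiation. We will also record total cell number, so that cell loss cannot masquerade as improved conversion.

5. We will average replicate wells within each batch and model the outcome against induction duration, with batch as a blocking factor. Each longer schedule will be compared with the two-day schedule, and differences will be reported with confidence intervals adjusted for multiple comparisons.

6. We will choose the schedule giving the most adipocytes with acceptable viability, preferring the simpler one if yields are similar, and confirm it in a fresh batch.

We expect conversion to improve with longer induction and eventually plateau. If yield is still rising at the longest duration, keeping doxycycline in the medium throughout is the appropriate choice.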